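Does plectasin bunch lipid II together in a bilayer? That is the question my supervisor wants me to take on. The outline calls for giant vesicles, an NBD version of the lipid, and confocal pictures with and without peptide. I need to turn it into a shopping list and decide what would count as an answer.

The dye's position matters most. I'd normally buy the stem-lysine conjugate, especially as plectasin binds without needing that side chain, but it leaves plectasin's clustering invisible. Tail labelling reveals it. So my first item is custom lipid II with NBD at the isoprenyl chain's far tip, for use at 0.4 mol% in DOPC, with and without 1 µM peptide. My second is undyed lipid II for atomic force microscopy at 1%, alongside lipid II-free membranes. I'll call it assembly when that measurement backs up the pictures.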